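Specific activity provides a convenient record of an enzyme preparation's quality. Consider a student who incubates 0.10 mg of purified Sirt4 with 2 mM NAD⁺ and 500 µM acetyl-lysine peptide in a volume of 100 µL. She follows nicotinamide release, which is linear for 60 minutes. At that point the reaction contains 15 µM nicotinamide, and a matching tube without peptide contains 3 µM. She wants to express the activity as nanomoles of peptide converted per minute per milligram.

Subtract the blank and count one deacetylated peptide for each nicotinamide released.

This conversion requires that the NAD⁺ cleavage caused by the peptide goes on to remove the acyl group. It fails when Sirt4 acts on a hydroxymethylglutaryl (HMG) peptide, which stimulates NAD⁺ hydrolysis while often remaining modified. The student's substrate, however, carries an acetyl group. With acetyl peptide, Sirt4 forms nicotinamide and product in approximately equal amounts, so the ordinary calculation applies.

First, remove the background: 15 − 3 = 12 µM product. Next, multiply by the reaction volume: 12 µM in 100 µL is 1.2 nmol. Because release was linear, dividing by the full 60 minutes gives the rate, 0.020 nmol per minute. Finally, divide by the mass of enzyme:

Specific activity = 0.020 / 0.10 = 0.20 nmol per minute per milligram.

Only 2.4% of the peptide has been used, so this is reasonably treated as an initial rate. She should report the value as calculated, together with the substrate concentrations, buffer and temperature.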